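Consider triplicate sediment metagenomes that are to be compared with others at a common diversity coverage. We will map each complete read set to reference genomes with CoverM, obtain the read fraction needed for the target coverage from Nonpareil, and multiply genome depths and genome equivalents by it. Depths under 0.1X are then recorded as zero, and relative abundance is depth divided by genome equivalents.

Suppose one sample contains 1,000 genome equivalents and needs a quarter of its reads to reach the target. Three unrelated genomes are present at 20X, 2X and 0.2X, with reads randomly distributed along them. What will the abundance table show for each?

Keeping a quarter of the reads reduces both genome depth and genome equivalents to a quarter, on average. The sample therefore has 250 genome equivalents, and the three depths become 5X, 0.5X and 0.05X.

Would actually subsampling and remapping give something different? Each read maps independently, and the reads are randomly distributed, so multiplication gives the mean depth expected from a real subsample. Only sampling noise is missing. For an illustrative 4 Mb genome and 150 bp reads, even 0.05X represents roughly 1,300 reads, with noise of about 3% or less. That depth would have to double to reach the cutoff, so both procedures give the same detection calls and practically the same abundances.

The first two genomes clear 0.1X, and the scaling cancels in their ratios. The third, which made up 0.02% of the full sample, falls below the threshold. The table will show 5/250, or **2%**, for the first genome, 0.5/250, or **0.2%**, for the second, and **zero** for the third.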